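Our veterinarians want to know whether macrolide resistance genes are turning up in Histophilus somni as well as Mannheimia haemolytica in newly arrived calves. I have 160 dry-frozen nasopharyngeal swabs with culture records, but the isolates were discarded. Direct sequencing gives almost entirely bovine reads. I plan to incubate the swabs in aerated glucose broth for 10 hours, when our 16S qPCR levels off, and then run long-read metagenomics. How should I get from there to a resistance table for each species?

Settle the harvest time first, because it determines whether you will have enough H. somni sequence to search. Total 16S follows the dominant organisms. M. haemolytica levels off at about 8 hours, but H. somni can rise until about 14, even without the CO₂ and supplements it is usually given. Stopping at 10 could forfeit most of its reads, making it appear free of genes that you simply never sampled.

1. Use your records to select positive and negative swabs for each species.
2. Incubate each head separately in 14 mL of brain heart infusion with 1% glucose at 35°C, stirring vigorously under an air-permeable seal.
3. Pellet 1 mL at the start and every two hours from 8 through at least 16.
4. Run species-specific and 16S qPCR with equal DNA input. This tracks each target's share of the DNA, which is what matters for sequencing. Copies per milliliter would require correction for dilution and yield.
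5. Graph each species separately for its culture positives and negatives. A combined median can fall while the positives are still rising.
6. Harvest the remaining swabs when both targets are jointly highest in positives. Expect about 14 hours, but trust your curves, since that figure has limited support.
7. For each sample, calculate coverage as bases assigned to the species divided by its genome size.
8. Set a read cutoff for detecting each species, since negatives can also give reads, and validate it on separate swabs.
9. Attribute a resistance gene to a species only when flanking sequence supports it, because these bacteria share mobile elements.

Show coverage beside every entry in the table. Where a gene is missing and coverage is only around one- or twofold, write "undetermined." Do not present the read proportions as abundance in the calf, because growth in broth changes them.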